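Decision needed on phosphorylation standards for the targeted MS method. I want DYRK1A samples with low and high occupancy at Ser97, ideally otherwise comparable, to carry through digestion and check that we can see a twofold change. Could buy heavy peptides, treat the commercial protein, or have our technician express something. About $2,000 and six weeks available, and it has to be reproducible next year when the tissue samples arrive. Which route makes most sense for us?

I'd split one lot of commercial DYRK1A, treat half with lambda phosphatase, mock-treat the rest, and mix them.

- First confirm by MS that the construct includes Ser97 and is well phosphorylated there. Don't count on adding ATP, as Ser97 autophosphorylation occurs during folding.
- Treat for an hour at 30°C with manganese, verify removal, and denature both halves before mixing to 0, 25, 50 and 100% mock-treated protein. Digest in triplicate.
- Order quantified heavy phosphorylated and unphosphorylated peptides now, to assign actual occupancy. They will probably take half your budget or more, and about a month.
- Store single-use aliquots at −80°C for next year.

If starting occupancy is poor, have your technician express wild type in HEK293 cells and treat it the same way. The activation loop mimic Y319E, expressed in E. coli at 6°C, starts low and does gain Ser97 phosphate with ATP, but its final occupancy is uncertain and would need checking by MS.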